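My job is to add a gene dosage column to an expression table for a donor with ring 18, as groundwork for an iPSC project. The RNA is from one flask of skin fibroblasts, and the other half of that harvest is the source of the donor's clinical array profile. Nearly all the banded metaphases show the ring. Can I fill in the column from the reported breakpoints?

First I match the RNA to the DNA that was profiled, and here both come from one fibroblast harvest. Borrowing donor breakpoints becomes unsafe in ring-bearing iPSCs, where copy number can shift even though the ring remains visible. Those lines will need their own arrays when we make them.

For this table, no reprogramming or further culture separates the two measurements, so the clinical profile describes the very population I'm annotating. I'll check that the genome builds agree, overlap the reported intervals with my gene coordinates, and enter the donor's copy numbers.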